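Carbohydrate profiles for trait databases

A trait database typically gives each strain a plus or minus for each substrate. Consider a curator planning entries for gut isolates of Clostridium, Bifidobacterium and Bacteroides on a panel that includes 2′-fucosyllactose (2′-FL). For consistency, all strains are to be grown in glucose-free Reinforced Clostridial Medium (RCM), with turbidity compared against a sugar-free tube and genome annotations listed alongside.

A minus entered straight from this screen could mislabel a capable strain. Clostridium perfringens uses little 2′-FL in RCM but consumes it in yeast-Casitone (YC) medium. Whether other species or sugars behave likewise has not been established, so check their negatives with a second medium and a substrate assay.

For 2′-FL, use YC (YCFA medium lacking its fatty acids and usual sugars) with and without 1% substrate for 48 h. Include an uninoculated blank and a known user. Separate the supernatants by thin-layer chromatography against 2′-FL, lactose and fucose. A plus requires substrate loss together with growth or acids above the sugar-free control. Other outcomes become "use not detected", provided the known user consumed the sugar. Annotate cleavage alone separately.

A GH95 fucosidase annotation does not overturn a negative. Some Bifidobacterium breve strains keep the enzyme inside and cannot import 2′-FL. Check for both a signal peptide and a fucosyllactose transporter with its binding protein, and reserve further media mainly for intact genes with either.

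The curator should hold each minus until retested and publish the medium with every entry.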